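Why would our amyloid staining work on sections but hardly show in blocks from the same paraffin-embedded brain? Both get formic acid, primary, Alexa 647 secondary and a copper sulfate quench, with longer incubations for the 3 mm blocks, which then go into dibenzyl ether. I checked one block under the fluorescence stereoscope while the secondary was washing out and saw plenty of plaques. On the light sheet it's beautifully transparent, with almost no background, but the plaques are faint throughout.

I'd suspect the copper quench after staining first. You saw plaques before that step, so the staining worked, at least near the surface. Sections usually tolerate that order, but in cleared blocks copper can suppress the label along with the background, which fits what you see. Poor antibody penetration would usually leave a bright rim.

The next candidate is the clearing, which your sections never experience. Peroxides in old dibenzyl ether, or THF if you use it, can destroy dyes. The other possibility is the light sheet's far red laser or filter, which you can check quickly by putting the cleared block back under the stereoscope. If the plaques are still bright there, look at the imaging settings.

Otherwise, halve a stained block and omit copper from one half. Photograph both at fixed settings after washing, after quenching and after clearing in fresh solvents. The step where the signal falls gives you the answer.

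For the next batch, I'd quench before any antibody. Bleach with 5% peroxide in methanol overnight at 4°C, rehydrate, and give 10 mM copper sulfate in 50 mM ammonium acetate, pH 5, for three hours in the dark. Wash in PBS twice for an hour, then overnight, before the formic acid. The suppression should last through staining and clearing, but results vary between labs, so check plaques and background against a piece without copper. Lightly pigmented tissue may only need a 488 channel to identify lipofuscin.

The existing blocks may need restaining, since washing may not restore the signal. Rehydrate one, wash overnight in 10 mM EDTA, and reapply secondary if it remains faint.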